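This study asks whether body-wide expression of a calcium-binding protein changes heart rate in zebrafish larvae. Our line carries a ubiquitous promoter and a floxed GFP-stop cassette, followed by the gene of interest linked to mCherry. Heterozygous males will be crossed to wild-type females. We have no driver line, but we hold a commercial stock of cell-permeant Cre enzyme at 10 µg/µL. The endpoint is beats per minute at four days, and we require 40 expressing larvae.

Heart rates will be compared only after conversion is verified, because unconverted cardiac cells could conceal an effect.

Each zygote will receive 1 ng of TAT-Cre protein directly into the cell, as 1 nL of stock freshly diluted on ice to 1 µg/µL. An mRNA-style dose of 100 pg would leave no visible conversion, probably because protein is supplied only once while mRNA is translated repeatedly. Even 0.5 ng would produce mostly mosaics.

We expect roughly two thirds of carriers to be healthy and fully converted. We will therefore inject 160 eggs, giving about 80 carriers, and retain mock-injected and uninjected siblings. Injected non-carriers will control for effects of the enzyme itself.

Larvae will enter the expressing group only if mCherry is even and GFP is absent. All exclusions will be reported. If healthy mosaics predominate, we will repeat at 2 ng.

Because the dose rests on one lot and one reporter, a preliminary clutch will be split among 0.5, 1, 2 and 5 ng, and the best-yielding dose adopted.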